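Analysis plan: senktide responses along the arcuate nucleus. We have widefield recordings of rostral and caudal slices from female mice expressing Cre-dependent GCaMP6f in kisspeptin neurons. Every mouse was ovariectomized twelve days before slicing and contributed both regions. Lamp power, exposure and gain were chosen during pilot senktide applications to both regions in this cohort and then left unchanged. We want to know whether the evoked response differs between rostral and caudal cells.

Shared settings become risky when intact and gonadectomized animals are compared, because gonadectomy can make these neurons several times brighter at rest. Illumination chosen for intact tissue can then saturate the camera during stimulation. Here, every mouse was ovariectomized on the same schedule, and the settings were piloted on stimulated tissue in that state, so this mismatch cannot arise. We will analyze the recordings as usual. For each cell, we will subtract background, take predrug resting fluorescence as F0, and calculate peak (F − F0)/F0. We will then compare regions within mice.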